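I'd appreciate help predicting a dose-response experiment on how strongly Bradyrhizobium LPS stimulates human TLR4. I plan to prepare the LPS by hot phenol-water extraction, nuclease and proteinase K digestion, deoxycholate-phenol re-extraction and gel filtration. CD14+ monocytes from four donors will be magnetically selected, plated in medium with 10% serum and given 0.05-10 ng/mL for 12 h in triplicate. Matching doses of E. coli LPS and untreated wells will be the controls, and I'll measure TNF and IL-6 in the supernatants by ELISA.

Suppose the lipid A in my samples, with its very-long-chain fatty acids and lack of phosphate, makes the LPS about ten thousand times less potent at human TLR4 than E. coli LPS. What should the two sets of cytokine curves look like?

Monocytes sense LPS when serum LPS-binding protein and CD14 deliver it to TLR4/MD-2, and a less potent lipid A shifts the dose-response curve to the right. These cells also carry TLR2, so contaminating lipopeptides could mimic weak LPS activity. However, your deoxycholate-phenol re-extraction is designed to remove them, and even a 0.1% residue would supply only 10 pg/mL at your top dose, which is unlikely to induce appreciable cytokine.

With a ten-thousand-fold shift, your 0.05-10 ng/mL of Bradyrhizobium LPS is equivalent to 0.005-1 pg/mL of E. coli LPS. That is at or below the rough threshold for a monocyte response.

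Expect the Bradyrhizobium TNF and IL-6 curves to be essentially flat, near the untreated values. E. coli LPS should give detectable release at 0.05 ng/mL and rise toward a plateau at roughly 1-10 ng/mL. Donors will differ in maximum output but should all show this contrast. The Bradyrhizobium curve would rise substantially only around the microgram-per-millilitre range, so your doses will put a lower bound on the potency gap.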